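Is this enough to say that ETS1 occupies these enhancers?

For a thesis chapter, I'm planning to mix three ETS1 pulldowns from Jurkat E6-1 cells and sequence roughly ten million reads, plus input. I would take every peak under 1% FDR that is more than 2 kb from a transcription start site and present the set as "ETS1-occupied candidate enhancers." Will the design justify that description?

Accepted answer: Not for the whole set. At that sort of depth, about a quarter of significant ETS1 calls from pooled Jurkat ChIPs don't overlap DNase-sensitive DNA in primary CD4+ T cells. Almost all of them are distal, so they will make up an even larger share of your list. Most fail ChIP-qPCR, while most overlapping calls hold up.

Given the preference of ETS1 for open chromatin, the likeliest reading is that they're mainly false positives. They might also be the bottom of your ranking, in which case raising the threshold could be enough. One small experiment will tell you which correction your chapter needs.

First, get a published DNase map for those primary cells. Split your peaks according to whether their best window of around 250 bp directly overlaps a sensitive region, and compare the two distal score distributions while you still have everything.

Next, design primers for about ten off-map distal peaks covering their full range of scores, ten on-map distal peaks with matching scores, and two negative control regions. The matching is the crucial part, since strong promoter peaks beating weak distal ones would say little about the map.

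Then perform two new ChIPs and run the qPCR. For each site, divide its mean input-normalized signal by the mean for the two negatives. A ratio of 2 or more is a pass.

Finally, act on the pattern. When both sets mostly fail, or higher scores predict passing in both, tighten the threshold. When off-map sites often pass, weak and strong alike, try another map, ideally from Jurkat, or report overlap only as annotation. When only on-map sites pass, restrict the list to the map, sparing any outside peak that reproduces independently and is lost on ETS1 depletion. Present that list as your candidate enhancers, most of which can be expected to validate.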